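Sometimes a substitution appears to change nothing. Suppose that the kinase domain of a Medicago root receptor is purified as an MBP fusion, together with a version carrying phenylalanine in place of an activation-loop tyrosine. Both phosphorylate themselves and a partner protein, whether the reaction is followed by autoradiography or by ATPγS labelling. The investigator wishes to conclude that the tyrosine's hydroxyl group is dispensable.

An assay of a fusion protein measures kinase and tag together, and the tag need not influence a mutant as it does wild type. A mutant that works when joined to MBP can be nearly inactive when joined to GST, although wild type tolerates both. Two labelling chemistries will simply report the same construct twice.

The decisive step is to change the tag. Produce wild type, mutant and an inactive control with each tag in parallel, and also assay portions from which the tag has been removed, remembering that cleavage may not reset folding. Measure both reactions in their linear ranges with equimolar enzyme. Express each format's result as (mutant rate − control rate)/(wild-type rate − control rate).

Retained activity in every format supports tolerance of the substitution. Disagreement beyond the spread of independent preparations indicates construct dependence and calls for checks of stability, aggregation and loop phosphorylation. Little is known about how common this is, and neither tag is automatically right. Dispensability in the root additionally requires rescue of a null mutant from the native promoter, at protein levels matching a wild-type rescue.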